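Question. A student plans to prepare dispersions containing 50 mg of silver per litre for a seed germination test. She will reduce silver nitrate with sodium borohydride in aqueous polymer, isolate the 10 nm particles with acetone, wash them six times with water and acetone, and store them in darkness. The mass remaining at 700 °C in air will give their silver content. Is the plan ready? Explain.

Model answer. The plan identifies a substance by a property that others share, namely not burning away. Everything with the shared property gets counted, so the estimate runs high. In plant glycoengineering, for example, failure to bind a sugar-recognising protein overstates a desired sugar chain, because certain side products don't bind either.

Here any involatile by-product would pass for metal. The seeds would receive less than 50 mg per litre, making silver appear less potent than it is.

The plan therefore needs changing. Borohydride leaves sodium borate, which acetone can precipitate alongside the particles even on the sixth wash. Since borate withstands heating, a level plateau shows only the most silver that could be present. She should digest a weighed sample in nitric acid, determine silver by atomic absorption, and use 50 mg divided by that fraction per litre. A fraction of 0.70, for instance, would require about 71 mg of powder.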